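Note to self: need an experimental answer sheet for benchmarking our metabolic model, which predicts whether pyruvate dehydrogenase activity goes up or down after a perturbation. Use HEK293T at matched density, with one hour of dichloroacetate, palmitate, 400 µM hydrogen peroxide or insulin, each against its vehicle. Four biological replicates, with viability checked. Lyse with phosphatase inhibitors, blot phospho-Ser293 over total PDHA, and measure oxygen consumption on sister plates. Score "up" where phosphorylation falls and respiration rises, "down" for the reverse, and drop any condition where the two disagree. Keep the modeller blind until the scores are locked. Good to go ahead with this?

Pyruvate dehydrogenase supplies only part of the fuel for respiration in HEK293T cells, which also oxidise plenty of glutamine. Total oxygen consumption is set mainly by ATP demand. If pyruvate supports a third of it, a 30% change in flux through the enzyme moves respiration by about 10% before other fuels compensate, and by less afterwards. That is comparable to scatter between sister plates.

Palmitate shows how this undermines the scoring. Its oxidation should inhibit the enzyme while replacing the lost fuel, so respiration can stay level or rise, and a true "down" gets discarded. Dichloroacetate should strongly reduce phosphorylation within the hour and may pass, while insulin's effect could be small, especially in serum. Peroxide can lower phosphorylation by inhibiting the kinases while also restricting flux through NAD depletion or enzyme damage, though results differ between laboratories. Its dose is uncertain too, because the 1 mM pyruvate in many media exceeds 400 µM peroxide and destroys it within minutes. The sheet could easily end with one or two entries, all "up", on which a model that always says "up" scores perfectly.

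Matched density, viability checks, phosphatase inhibitors and blinding deal with cell number, death, handling and bias, but cannot recover those lost cases. Scoring on the blot alone would not solve it either, since Ser293 reports one regulatory switch, while the rate a metabolic model predicts also depends on substrates and products.

Change the readout before going ahead. Keep the four treatments, vehicles, replication and blinding, but score the rate of labelled carbon dioxide release from a short pulse of carbon-1-labelled pyruvate in intact cells at the end of the hour. That carbon is released at the dehydrogenase step, making it a much closer measure of flux. Treat in pyruvate-free medium and add the tracer only afterwards, so it cannot quench the peroxide exposure. Allow "no detectable change" as a score, and use the blot to interpret results without letting it exclude any.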